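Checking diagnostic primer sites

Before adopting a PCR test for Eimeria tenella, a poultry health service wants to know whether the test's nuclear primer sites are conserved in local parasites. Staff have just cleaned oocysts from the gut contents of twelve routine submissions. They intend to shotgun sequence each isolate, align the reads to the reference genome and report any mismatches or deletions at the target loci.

A primer site without reads cannot be assessed and may be mistaken for a deletion. Newly harvested oocysts can leave most sites uncovered, probably because residual host and bacterial DNA dominates until it degrades. Before extracting, therefore, hold them for about five weeks in agitated 2% potassium dichromate near 21°C. Nuclear depth can rise from a fraction of 1× to several-fold coverage, largely after sporulation has finished, while organellar reads remain minor. Because the ideal duration is uncertain, confirm by weekly qPCR that parasite nuclear copies per nanogram have plateaued.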